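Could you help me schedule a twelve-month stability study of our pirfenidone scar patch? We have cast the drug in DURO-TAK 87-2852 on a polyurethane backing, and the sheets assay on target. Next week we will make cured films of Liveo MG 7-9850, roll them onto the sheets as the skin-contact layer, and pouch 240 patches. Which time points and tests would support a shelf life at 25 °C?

Change the assembly before filling the chamber. Cured silicone can bond poorly to acrylic and stay on the skin at removal, so you could spend a year testing a patch that needs redesigning. Form the silicone layer on the matrix itself.

1. Dry the sheets, starting with one hour at 80 °C. Confirm uniformity and residual solvent below 1%, since both affect cure.
2. Mix the silicone 1:1, degas, and spread 15–20 mg/cm² on the cooled matrix within 30 minutes. A coat of 10 mg/cm² is borderline.
3. Cure for 20 minutes at 80 °C, then add a low-density polyethylene liner and cut.
4. Press samples onto a test surface and peel. If silicone smears or transfers, revisit drying, thickness and cure before pouching.

Then test at 0, 3, 6, 9 and 12 months for drug content, degradation products, release and clean removal. Use finished patches for the baseline so that it includes the heating step. Evidence against lamination is limited and qualitative, but you can check it by peeling a few laminated pieces alongside the others.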